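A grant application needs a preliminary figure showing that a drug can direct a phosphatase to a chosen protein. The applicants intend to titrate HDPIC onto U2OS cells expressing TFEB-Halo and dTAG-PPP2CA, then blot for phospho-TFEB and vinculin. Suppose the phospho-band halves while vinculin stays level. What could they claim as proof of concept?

A phospho-band's intensity, P, is proportional to target amount, T, times phosphorylated fraction, f. Halving either halves P, and vinculin measures neither. For any target, then, tracking f requires P/T.

Here T really changes: in U2OS cells, HDPIC and PhosTAC7 deplete TFEB-Halo dose-dependently, with no dephosphorylation shift. A halved band alone cannot support the claim.

Attributing a lower P/T to the recruited enzyme further requires its absence with vehicle and with inactive PPP2CA H118Q. Build the grant figure around that ratio and those controls, using TFEB-dTAG, bromoTAG-PPP2CA and BDPIC.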